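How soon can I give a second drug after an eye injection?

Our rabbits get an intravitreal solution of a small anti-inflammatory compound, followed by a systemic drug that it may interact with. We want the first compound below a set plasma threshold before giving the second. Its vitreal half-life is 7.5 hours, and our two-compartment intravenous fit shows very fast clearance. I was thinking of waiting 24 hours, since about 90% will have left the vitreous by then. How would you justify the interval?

You need the plasma tail, which vitreal loss alone cannot give you. Drug can linger between vitreous and blood in a stage that empties nearly as slowly as the vitreous does. A peak expected at 2 hours may then come at 10–24, and concentrations on the second day may be two or three times the direct prediction, or more. You could be dosing on the plateau.

This does not happen with every compound. Some peak long before one vitreal half-life, and experience across labs is inconsistent, so run a pilot before choosing the interval.

First, set k1 = ln(2)/7.5, or 0.092 per hour. Take the distribution rates k3 and k4, elimination rate k5 and central volume V from your intravenous data. Estimate rates with proportional weighting, which gives the low values their due.

Second, describe the vitreous by A = dose·exp(−k1·t), summing the dose over treated eyes. Add initially empty transit, central and peripheral compartments:

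dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

Third, plot C/V for k2 = 0.031, 0.092 and 0.28 per hour, and again with B removed and k1·A entering C. Note when each curve finally drops below your threshold, and treat the latest time as provisional.

Fourth, bleed the pilot animals at 0.5, 1, 2, 4, 7, 11, 15, 19, 24, 34 and 45 hours, going longer if any predicted crossing is later.

Fifth, estimate k2 from those samples with all other rates frozen. Dose levels can share it once you have shown proportionality. If the fast intravenous decline left V uncertain, estimate that too and verify that it lands inside its earlier confidence interval.

Finally, overlay both models on the climb, maximum and decline. Their total areas are identical, so judge by shape. A k2 much larger than k1 means the simpler model will do. Set your wait from the supported curve, allowing for variation between animals.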